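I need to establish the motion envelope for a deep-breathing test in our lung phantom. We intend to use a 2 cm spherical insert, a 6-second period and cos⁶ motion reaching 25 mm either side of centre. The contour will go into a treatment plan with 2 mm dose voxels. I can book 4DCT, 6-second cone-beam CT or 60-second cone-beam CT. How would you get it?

You need the extremes of a long path, although the object spends most of its time near one end. Any method that merges a short run of projections into one picture underrepresents the rest, because too few angles see the object there.

For your insert, a fast scan would show a convincing ball near exhale and little else. You would plan for about 5 cc when the swept volume is about 20 cc, leaving most of the path outside the contour.

The 6-second envelope gives way all at once. It matches the 4DCT maximum intensity projection (MIP) up to 10 mm amplitude, then stalls near 1.2 times the static volume from 15 mm. At your amplitude, that is under 30% of the MIP. Book the 4DCT, contour its MIP, and check that it approaches 20 cc and 70 mm in length. Add a 60-second scan for comparison, but its agreement within 1 cc is established only up to 20 mm, so keep the MIP as your planning envelope.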